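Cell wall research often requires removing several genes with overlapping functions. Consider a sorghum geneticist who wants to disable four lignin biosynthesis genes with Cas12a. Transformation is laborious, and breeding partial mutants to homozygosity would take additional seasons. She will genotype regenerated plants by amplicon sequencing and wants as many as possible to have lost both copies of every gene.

A sound starting design combines two features: a strong Pol II promoter devoted to the guides, and hammerhead and HDV ribozymes surrounding each crRNA. In rice, this pairing can make nearly every regenerant fully biallelic, whereas either feature alone falls short. Cas12a's self-processing makes a compact array look sufficient, yet one bearing only terminal ribozymes may yield few complete knockouts. Evidence across laboratories is mixed and may not transfer to sorghum. Check by comparing layouts with identical spacers in at least 30 lines each, counting plants biallelic at every target.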